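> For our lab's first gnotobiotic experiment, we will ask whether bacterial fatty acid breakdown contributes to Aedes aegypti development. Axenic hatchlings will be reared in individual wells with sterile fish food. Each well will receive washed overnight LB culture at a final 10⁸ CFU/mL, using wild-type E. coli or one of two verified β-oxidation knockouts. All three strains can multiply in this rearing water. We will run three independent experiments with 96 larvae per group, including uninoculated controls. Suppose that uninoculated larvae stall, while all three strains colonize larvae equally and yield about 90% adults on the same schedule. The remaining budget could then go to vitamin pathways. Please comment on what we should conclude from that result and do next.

What I would actually have is 90% adults on a common schedule. That requires larvae to get enough of whatever bacteria provide. For it to test fatty acid breakdown, that supply has to depend on what the bacteria metabolize in the well or gut. Could the larvae get enough without that happening?

The food alone is insufficient, since uninoculated larvae stall, and that also argues against widespread contamination. The knockouts are verified, so I have little reason to doubt the strains. With 288 larvae per group, I would hardly miss a large defect by chance.

But where were these bacteria made? They grew in LB, largely on amino acids, where losing β-oxidation should cost little. Washing removes the broth but leaves the cells and their vitamins. At 10⁸ per mL, I am supplying a dense, ready-made population that may already be near what the water can support. Larvae filter and digest bacteria, so they could draw on that stock while the bacteria scarcely need to grow on the fish food, including its fat.

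Does equal colonization answer this? I don't think so, because larvae feeding in equally dense suspensions could carry equal loads whatever the mutants' metabolic handicap. Nor does the ability to multiply in this water show that much multiplication happens at this dose. It does, however, mean that I can start with far fewer cells and make them build their population from the rearing diet. Starting at 10⁴ per mL would require about thirteen doublings to reach the same density, making the LB contribution negligible.

I am confident only that these genes are dispensable for reaching adulthood on time under this heavy inoculation. Masking is a real risk, although the pathway may simply not matter.

Before moving the budget, I would compare all three strains at 10⁴ and 10⁸ per mL, plating the water over time to see whether any developmental delay follows poorer bacterial growth. If the mutants still match wild type from the low start, I will turn to vitamins.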